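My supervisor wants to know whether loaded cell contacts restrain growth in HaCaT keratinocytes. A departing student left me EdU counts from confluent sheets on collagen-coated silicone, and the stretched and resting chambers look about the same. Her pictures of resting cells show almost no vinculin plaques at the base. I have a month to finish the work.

Most people would knock down α-catenin next, but there is no response yet to abolish. Stretch may be activating growth-promoting focal adhesion kinase (FAK), offsetting the junctions, and scarce plaques cannot exclude that. I will give both stretched and resting chambers a FAK inhibitor from two hours before loading until fixation. If the stretched-to-resting EdU ratio drops below one, I will test whether α-catenin knockdown, against control knockdown, restores it with the inhibitor still present. Labs disagree about this effect, so I must verify that stretch increases phospho-FAK here and that my dose stops it.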